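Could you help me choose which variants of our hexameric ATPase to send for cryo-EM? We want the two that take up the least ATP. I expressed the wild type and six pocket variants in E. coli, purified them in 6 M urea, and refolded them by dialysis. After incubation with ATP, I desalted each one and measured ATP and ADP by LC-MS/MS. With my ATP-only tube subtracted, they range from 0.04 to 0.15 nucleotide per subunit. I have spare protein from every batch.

Before ranking them, extract some of each batch that has never received ATP. Host ATP and ADP can survive urea and dialysis, and your ATP-only tube cannot reveal them because it contains no protein. A variant that takes up almost nothing could therefore look like a binder.

Then repeat the assay in replicate, with each variant incubated both with and without ATP, alongside ATP alone and buffer alone. Desalt identically, measure recovered protein, and extract in 80% methanol with labeled internal standards. Use nucleotide-free calibration matrix, and inject solvent before the ATP-free samples.

For each nucleotide, working in moles and using each tube's own recovered subunits, calculate:

- Total = (protein with ATP − ATP alone)/subunits.
- Baseline = (protein without ATP − buffer)/subunits.
- Gain = total − baseline.

Rank by gain, treating differences within replicate uncertainty as ties. Evidence for such retention is limited and points to traces, but traces could reorder values as low as yours. Never borrow the wild-type baseline for a variant. If any baseline is substantial, measure uptake with ATP labeled differently from your standards, since exchange produces no net gain.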